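Dear colleague-in-training,

Things that can't be told apart get counted as one. Neuroscientists sort neural responses into groups to learn how many variables a brain area encodes. Their best-scoring solution tends to contain too few, probably in part because related variables produce groups that run together.

Physiologists at hyperactive fly synapses estimate one vesicle's effect from spontaneous events. These probably include several vesicles at once, which inflates the estimate. They do better by lowering calcium until releases are mostly single. In both fields, the apparent unit needs testing.

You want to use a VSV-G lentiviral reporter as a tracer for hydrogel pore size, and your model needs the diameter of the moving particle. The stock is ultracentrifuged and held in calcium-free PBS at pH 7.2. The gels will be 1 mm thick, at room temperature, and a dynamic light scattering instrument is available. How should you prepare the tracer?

Your tracer, like the spontaneous event, may be several units. If you assume single virions while clusters are being held back, you'll underestimate the pores.

With little serum per virion, this vector self-aggregates near 400-500 nm, against roughly 100-150 nm for one virion. You too need conditions that favour singles, and here that means more serum per virion. Titrate it up to 10% at several vector dilutions, below pH 7.4. Run serum-only blanks, since their peak overlaps dispersed virus, and confirm that the signal passes a 0.2 µm filter. Then equilibrate the gels in that same mixture.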